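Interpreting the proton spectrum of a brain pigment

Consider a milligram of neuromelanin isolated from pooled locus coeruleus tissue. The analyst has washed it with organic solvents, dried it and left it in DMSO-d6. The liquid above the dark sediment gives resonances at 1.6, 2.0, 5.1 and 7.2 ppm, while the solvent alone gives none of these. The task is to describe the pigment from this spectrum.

Because only about 5% dissolves, loosely associated traces can masquerade as pigment, and a blank cannot expose them. Before assigning anything, extract the same sediment two or three more times. For each round, stir very slowly in 0.7 mL of fresh DMSO-d6 for 48 hours, without sonication, and centrifuge. Measure every supernatant identically, with water suppression and roughly 8,000 scans at 400 MHz. The first three resonances, from dolichol, should persist. The 7.2 ppm resonance washes away and should not be called melanin. Finally, record a diffusion spectrum and distrust peaks diffusing faster than the one at 5.1 ppm.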